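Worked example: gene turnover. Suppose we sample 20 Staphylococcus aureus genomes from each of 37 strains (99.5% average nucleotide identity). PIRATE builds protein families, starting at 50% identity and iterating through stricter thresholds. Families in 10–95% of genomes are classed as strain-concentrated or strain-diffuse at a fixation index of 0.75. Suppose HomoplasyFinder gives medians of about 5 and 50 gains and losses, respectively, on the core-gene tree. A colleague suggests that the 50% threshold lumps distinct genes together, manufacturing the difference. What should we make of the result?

Consider what lumping would have to do. A merged family is scored as present whenever any member is present. Merging genes that are each fixed or absent within strains gives another family that is fixed or absent within strains, so it cannot turn stable genes into a diffuse one. Merging variable genes tends to fill in absences and conceal replacements, sometimes pushing the family above the 95% limit altogether.

In addition, 50% is only PIRATE's starting point. It reclusters at stricter thresholds and splits paralogues. Some related phage or plasmid proteins may remain grouped, but shifting a median from 5 to 50 would require extensive merging across much of one class, of genes that already varied within strains.

The colleague's suggestion therefore does not explain the gap. Strain-diffuse families show about ten times as many inferred gains and losses on the core tree. These are minimum counts, and they fit repeated acquisition and loss of diffuse genes, with strain-concentrated genes mostly inherited stably within lineages.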